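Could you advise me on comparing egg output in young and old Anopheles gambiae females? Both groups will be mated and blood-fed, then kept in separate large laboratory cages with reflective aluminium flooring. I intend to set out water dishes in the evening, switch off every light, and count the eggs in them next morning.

Your morning count will come only from eggs that reach the dish, and in dark cages like yours females often leave eggs on the floor. You could therefore underestimate either group. Clean the floors and check them over two collection mornings, changing nothing if eggs are few. Otherwise, try a dim lamp on the dish all night. I suspect it gathers the laying there, though I cannot say by how much. Alternate lit and dark nights, with clean floors and unmoved dishes, counting eggs in both places. If the dish's portion rises, adopt the lamp for both age groups.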